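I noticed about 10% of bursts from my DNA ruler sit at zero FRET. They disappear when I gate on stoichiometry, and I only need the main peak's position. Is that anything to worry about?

No, that's normal. Bursts at zero FRET that disappear with a stoichiometry gate are donor-only molecules, whose acceptor is missing, bleached or dark, and 10% is an ordinary amount for a labeled DNA ruler. Removing them is exactly what the gate is for, and once excluded they won't affect the main peak's position.

To get your number:

- Keep a stoichiometry window around the doubly labeled population, typically about 0.3 to 0.7, and use the same window for samples you want to compare.
- Fit the gated peak with a single Gaussian. If you need an absolute efficiency or a distance, apply the usual background, leakage, direct excitation and gamma corrections first.
- Save the ungated data too, because those donor-only bursts give you the leakage correction for free. It is their background-corrected acceptor signal divided by their donor signal, both under donor excitation.

There's no need to repurify the DNA or repeat the measurement. Just state the gate in your methods and use the fitted position.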